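A physiologist would take it for granted that pentobarbital is pentobarbital. Yet euthanise a rat with one brand, and the lining of its arteries scarcely responds to flow. Use the same dose of another, and the response survives. The additives may explain it, but what you see is apparently insensitive tissue.

Now cross to a diagnostic laboratory, where a colour test for the enzyme oxidase helps to name bacteria. One species can test positive or negative depending on whose kit you buy. We don't know the cause. In both laboratories, a purchasing decision turns up disguised as a scientific finding.

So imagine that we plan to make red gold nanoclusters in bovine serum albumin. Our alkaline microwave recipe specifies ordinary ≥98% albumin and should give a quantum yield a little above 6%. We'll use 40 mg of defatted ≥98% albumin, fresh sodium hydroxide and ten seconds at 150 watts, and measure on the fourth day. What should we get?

Notice that we're borrowing an expectation from one product and applying it to another. Equal amounts and equal stated purity leave plenty of room for other differences. Albumin is our pentobarbital or our test kit, and quantum yield is the reading that may shift. Those examples can't tell you which way. You have to know that albumin normally carries fatty acids, and that they help these clusters emit, probably by making their surroundings less flexible or less polar. So expect a little under 6%, and don't blame your technique.

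If you want to weigh out the protein and go, buy the ≥98% grade that hasn't been defatted. But our bottle can do better than that. Add six palmitic acid molecules for every albumin, which is 62 microlitres of a 15 milligram per millilitre solution in ethanol. You can even do it just after the clusters have formed, and the yield rises by about a quarter, to around 7%.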